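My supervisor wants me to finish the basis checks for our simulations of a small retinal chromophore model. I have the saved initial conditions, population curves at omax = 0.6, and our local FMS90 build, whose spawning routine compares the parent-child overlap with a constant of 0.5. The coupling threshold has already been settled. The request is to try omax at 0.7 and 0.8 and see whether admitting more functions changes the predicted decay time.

Will a higher omax actually make acceptance easier? In unmodified FMS90 I could not assume so. There it is a floor on the parent-child overlap at the spawning point as well as a ceiling on the back-propagated child's overlap with the existing basis. Lifting the ceiling lifts the floor too, which can cost useful spawns and delay relaxation. That is why people stay around 0.4 to 0.6.

Our build fixes the floor at 0.5, though. Here omax controls only the ceiling, so increasing it simply tolerates more similar functions. The conflict is absent, and I have no reason to impose the stock range on this scan.

I will do the job as requested. I will run 0.7 and 0.8 from the saved initial conditions with everything else unchanged, then compare basis sizes and population curves. As with any increasingly redundant basis, I will watch for a nearly singular overlap matrix. If the decay time levels off, I will report it as stable against the redundancy limit and state both overlap criteria in the methods.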